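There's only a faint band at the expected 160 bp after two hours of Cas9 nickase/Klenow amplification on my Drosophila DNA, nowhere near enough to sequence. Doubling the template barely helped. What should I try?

If you just need the sequence, reamplify the product by PCR. Use 1 µL of a 1:100 dilution, a proofreading polymerase and 20 to 25 cycles, or PCR the locus directly from fly DNA. Sequence both strands, since Sanger loses the first 30 or so bases.

If it must be isothermal, the weak response to template suggests the amplification chemistry is limiting. I'd check these in order:

1. Repeated nicking may be weak or missing. Cas9 stays bound after cutting, so exponential amplification needs a separate nicking enzyme, such as Nb.BbvCI, with its site in both primers. Try half and double your usual amount.
2. The primers may be too short. Klenow apparently stops at the opposite Cas9, so first-round strands pair only with the other primer's 3′ overhang beyond the exposed flap. Each overhang alone should have a predicted Tm above 50 °C, since gene 32 protein weakens pairing. If yours fall short, test longer ones.
3. The polymerase may be limiting. Confirm that it's exo-minus Klenow, since ordinary Klenow degrades primers, and try doubling it with fresh dNTPs.
4. Priming may be inefficient. Titrate gene 32 protein over roughly 1 to 8 µM. If you see strong primer artifacts, reduce the primers.
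5. The prep may carry inhibitors, such as eye pigment. Try a tenfold dilution or column cleanup.

To narrow it down, run a diluted PCR fragment spanning both guide sites, alone and mixed with fly DNA. Weak yield in both implicates the reagents, primers or guides, while weak yield only in the mixture means the prep is interfering. Failing that, pool five to ten reactions and gel-purify the band.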